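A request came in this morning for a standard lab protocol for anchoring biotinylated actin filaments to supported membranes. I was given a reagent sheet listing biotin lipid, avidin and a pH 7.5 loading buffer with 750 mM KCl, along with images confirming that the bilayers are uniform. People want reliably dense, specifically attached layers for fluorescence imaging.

Avidin paired with 750 mM KCl is what catches my eye. That salt was presumably meant to stop stray sticking, but it also weakens the charge attraction that gets actin close enough for biotin to bind. We could end up with mostly empty membranes. I will specify 50 mM for avidin, 0.5–1 M for negatively charged native streptavidin, and either for neutravidin. Specificity gets its own control with biotin-blocked linker. Evidence at intermediate salt is thin, so I will compare a few concentrations before circulating the protocol.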